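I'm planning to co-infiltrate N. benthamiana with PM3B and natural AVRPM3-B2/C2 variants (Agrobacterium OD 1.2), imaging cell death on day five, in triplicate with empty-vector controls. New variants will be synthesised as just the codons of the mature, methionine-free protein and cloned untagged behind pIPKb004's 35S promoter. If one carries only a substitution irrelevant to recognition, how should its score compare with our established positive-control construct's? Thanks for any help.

Suppose we draw the two constructs side by side. We want the substitution to be their only meaningful difference, so that delivery, transcription and translation cancel in the comparison. Our established positive control works, so it must have a functioning start codon. The new insert contains just the codons of the mature protein. The native initiating ATG went with the signal peptide, and because the mature protein has no methionine, there is no in-frame ATG anywhere in the insert.

Can anything else supply one? The 35S promoter drives transcription but does not provide a translation start, and we have no N-terminal tag to bring its own ATG. Ribosomes will scan past the intended beginning, and any AUG they meet within the insert will be in the wrong frame. Initiation at a near-cognate codon is possible, but it would have to occur in frame, near the beginning and efficiently enough to trigger PM3B. We should not expect that.

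We might also consider that natural variants can differ in stability, so that low protein looks like escape from recognition. That is worth checking for individual negatives once the constructs are sound, but here every new variant would lack protein before stability came into play. Our controls would not reveal the cause, because the positive control would still kill tissue and the empty vector would still be blank.

As designed, then, we should expect even the harmless variant to score at about empty-vector level, far below the positive control, falsely suggesting escape. Before ordering, we should add an ATG to every mature sequence, in the same initiation context as the working construct, and confirm there is a stop codon. We should also build the recognised reference sequence by the same route. With that correction, a neutral variant should score about the same as the positive control, and any remaining negative needs evidence of protein accumulation before we call it escape.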